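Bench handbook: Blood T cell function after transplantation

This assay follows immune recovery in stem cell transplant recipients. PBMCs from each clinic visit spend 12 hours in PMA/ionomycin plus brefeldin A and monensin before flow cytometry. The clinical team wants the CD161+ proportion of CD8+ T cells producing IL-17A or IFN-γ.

1. Label only viability, CD3 and CD8 before fixation. Activation apparently pulls CD161 inward, so surface labelling undercounts positive cells.
2. Fix and permeabilize with Foxp3 reagents to give antibodies access, then block Fc receptors.
3. **Stain CD161 now, together with the cytokines**, for 30 minutes at 4°C in permeabilization buffer. Use DX12, since it binds fixed cells.
4. Wash twice in that buffer, acquire, and report surface plus intracellular CD161+ producers over all CD8+ producers of each cytokine.
5. Compare CD161+ frequencies with matched unstimulated cells, because complete recovery is unproven.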